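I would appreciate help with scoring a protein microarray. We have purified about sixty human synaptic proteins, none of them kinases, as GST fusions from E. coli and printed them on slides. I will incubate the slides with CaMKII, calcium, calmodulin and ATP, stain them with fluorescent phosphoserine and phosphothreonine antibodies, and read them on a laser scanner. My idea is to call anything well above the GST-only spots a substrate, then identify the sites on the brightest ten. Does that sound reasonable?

Each protein needs its own baseline, measured on a slide that never meets CaMKII. The expression host can phosphorylate eukaryotic proteins on serine, threonine and tyrosine, whether or not they have a kinase domain. GST spots tell you nothing about phosphate on the fusion partners, so your brightest ten could include proteins that were simply modified in bacteria.

1. Stain an untreated slide first. There is little evidence on what share of proteins will be positive. Those without starting signal need only the usual controls.
2. Blot the stocks behind positive spots and analyse them by mass spectrometry, searching all three residues. Check bands individually, as even the fastest may carry phosphate. Finding phosphopeptides confirms real modification.
3. Print all comparison slides from the same stocks. A replacement purification needs a new baseline.
4. Process complete, kinase-free, ATP-free and inactive-kinase slides together, with buffer spots as substrate-free controls.
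5. Scan below saturation and measure protein per spot through the GST tag. Score each protein as **(phospho / GST) on the complete slide minus (phospho / GST) on the kinase-free slide**. Rank reproducible gains that require ATP and active CaMKII.
6. Retest hits in solution with gamma-labelled radioactive ATP. Include proteins that started bright and barely changed, because existing phosphate can mask a true gain in fluorescence but gives no radioactive signal.
7. Map each confirmed substrate beside its untreated stock. Keep the sites that are gained or strengthened, and test whether their mutation reduces labelling. Leave unobserved regions unassigned.

I would not rely on washing the slides with phosphatase to reset them. It may clear one form of a protein and only weaken another, and a spot that stays bright is not thereby an antibody artefact. If you try it, remove or inhibit the enzyme afterwards and measure the remainder on an identically treated kinase-free slide.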